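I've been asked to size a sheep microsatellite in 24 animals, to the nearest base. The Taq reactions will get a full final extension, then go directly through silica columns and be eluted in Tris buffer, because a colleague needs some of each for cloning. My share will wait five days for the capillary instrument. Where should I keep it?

A gap between making something and measuring it always makes me ask what can still react, since any continuing reaction trades the original for its products. In untreated PCR mixture, A-tailed fragments can lengthen by another untemplated base, even in the refrigerator. Residual Taq is probably responsible, and the new peak can eventually stand in for the true allele. At my resolution that would be a miscall.

But adding a base takes polymerase, magnesium and free nucleotides. The columns will wash away the reaction mixture before the wait begins, leaving DNA in Tris. Even a trace of surviving enzyme would have nothing to build with, so there is no reaction left to quench.

Ordinary storage will do. I'll cap the eluates, keep them dark at 4°C, and prepare them with size standard as usual on the day of the run.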